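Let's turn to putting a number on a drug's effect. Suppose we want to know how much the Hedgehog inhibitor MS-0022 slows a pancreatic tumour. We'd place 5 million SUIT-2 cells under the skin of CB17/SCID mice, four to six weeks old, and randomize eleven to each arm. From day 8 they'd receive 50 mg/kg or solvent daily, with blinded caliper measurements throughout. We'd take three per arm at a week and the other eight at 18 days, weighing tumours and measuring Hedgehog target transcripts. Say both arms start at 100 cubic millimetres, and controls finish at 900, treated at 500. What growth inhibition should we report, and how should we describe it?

I first need to account for the tumour already present when dosing began. Controls gained 800 cubic millimetres and treated tumours gained 400, so treatment halved the added volume. Comparing final volumes alone gives a 44% reduction, which answers a slightly different question. Removing three mice per arm early does not bias this, provided they are chosen at random and the calculation follows the remaining eight.

Could daily dosing simply make the mice ill enough to slow their tumours? Halving growth that way would probably take marked weight loss or reduced feeding, which routine monitoring should reveal. Nothing given suggests that, and the solvent arm covers handling and vehicle effects. I would report body weights alongside the result, with no reason to discount it. Lower Hedgehog target transcripts would support pathway inhibition, although they would not prove that it accounts for the whole effect.

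I would report 50% tumour growth inhibition, calculated as 100 × (1 − 400/800), for 50 mg/kg daily MS-0022 against solvent in subcutaneous SUIT-2 xenografts at the 18-day endpoint, with eight mice per arm. I would describe it as partial slowing of growth without stasis or regression, since treated tumours still grew fivefold, against ninefold in controls.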